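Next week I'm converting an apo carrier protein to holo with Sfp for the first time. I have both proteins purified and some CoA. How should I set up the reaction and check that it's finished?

Start with a 50 to 100 µL pilot and check it by intact protein mass spec before committing the rest. These conditions work for most carrier proteins:

- Use 50 mM HEPES at pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 1 mM TCEP.
- Add carrier protein to 50 to 100 µM and CoA to 500 µM.
- Start with 1 to 2 µM Sfp and incubate at 25 to 30 °C.
- Run a control without Sfp, and sample at 30 minutes and 2 hours, stopping with 25 mM EDTA.

Sfp needs magnesium, so remove any EDTA from your protein stocks, and avoid phosphate buffer, which can precipitate it. Make the CoA fresh or use frozen aliquots, since it oxidises, and neutralise your TCEP stock.

The reaction is finished when the apo peak has been replaced by one 340 Da heavier. Check the starting material too, because carrier proteins made in E. coli can already be partly holo. A peak at plus 178 Da on a His-tagged protein is usually gluconoylation from expression.

Without easy MS access, use reverse-phase HPLC, or a 15 to 20% native gel containing about 2.5 M urea for a small carrier protein. Run apo alongside, as the shift varies between proteins and the urea may need adjusting. Ordinary SDS-PAGE often won't separate the two forms.

If conversion stalls, add fresh CoA, raise Sfp to 5 µM and leave it overnight at room temperature, or in the cold if your protein precipitates. If nothing happens, test the Sfp on a known substrate, and check that your construct is folded and retains its acceptor serine.

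Scale up at the same concentrations, then remove Sfp and CoA by size exclusion or anion exchange. Desalting is enough if leftover Sfp won't matter. Freeze aliquots with TCEP present, because the new thiol readily forms disulfide dimers that can look like a contaminant.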